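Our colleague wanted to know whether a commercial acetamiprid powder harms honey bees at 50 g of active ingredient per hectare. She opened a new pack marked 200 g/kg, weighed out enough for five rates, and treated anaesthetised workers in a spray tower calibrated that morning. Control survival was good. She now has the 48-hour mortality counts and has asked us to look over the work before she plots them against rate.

Have the powder and spray solutions assayed by validated chromatography before plotting anything. Even a new pack may hold roughly a quarter less active ingredient than stated, or over a third more. That shifts every dose alike, unseen by the balance or tower calibration, and weak powder makes the substance look safer. Evidence for that range is limited, so test three portions of this pack. Plot mortality against delivered rate: g/ha = measured solution concentration (g/L) × measured deposit (L/ha). If no solutions were kept, repeat the run, sampling each and weighing sprayed discs for deposit.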